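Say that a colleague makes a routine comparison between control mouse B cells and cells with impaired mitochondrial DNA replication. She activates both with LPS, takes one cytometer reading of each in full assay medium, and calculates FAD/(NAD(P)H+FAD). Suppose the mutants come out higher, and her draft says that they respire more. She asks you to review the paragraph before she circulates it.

Her conclusion does not follow from that reading. She is relying on the behaviour of acutely inhibited cells, which accumulate NAD(P)H and drop in ratio. With a chronic replication defect, activated B cells can keep roughly resting NAD(P)H and normal or raised FAD, producing her result while consuming less oxygen. The pattern is not uniform across labs, so she should test what it means in her cultures.

Ask her to repeat the comparison with resting and activated cells of both genotypes, matched for surface markers and scatter. She should equilibrate them in glucose-free medium for 45–60 minutes, then record live-cell medians before and after 10 µM oligomycin. Separate aliquots with 10 mM glucose will show how much the medium affects the gap.

If NAD(P)H rises in activated controls but not in activated mutants, the higher ratio points to a possible defect, to be confirmed by oxygen consumption. If both respond, ratios alone establish no defect. Unresponsive activated controls call for checking dose, activation and viability.

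For now, she should show the two signals separately and remove the claim of increased respiration.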